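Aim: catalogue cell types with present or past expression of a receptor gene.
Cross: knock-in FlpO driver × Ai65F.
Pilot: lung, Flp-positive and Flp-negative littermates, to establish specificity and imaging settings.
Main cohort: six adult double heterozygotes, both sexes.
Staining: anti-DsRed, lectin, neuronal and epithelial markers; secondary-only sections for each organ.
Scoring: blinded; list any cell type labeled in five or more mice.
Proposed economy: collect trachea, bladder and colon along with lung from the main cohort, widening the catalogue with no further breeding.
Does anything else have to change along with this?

The cross marks a cell permanently once FlpO removes the stop cassette, so labeling from transient developmental expression is no fault in a catalogue of present or past expression. Six animals of both sexes, blinded scoring and a five-mouse threshold protect reasonably against sporadic recombination and observer bias. Taking more organs weakens none of this.

What does change is the reach of the specificity control. Reading tdTomato as evidence of receptor expression assumes that the reporter is silent without Flp, and the pilot tests that assumption only in lung. Ai65F places a strong promoter upstream of a stop cassette, and any low-level expression escaping that cassette can vary with cell type. Trachea, bladder and colon contain populations that lung does not represent, including urothelium, detrusor muscle and enteric neurons. Leak in these is a risk rather than a certainty, but anti-DsRed amplification could turn a small amount into convincing labeling.

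The remaining safeguards would not expose it. Secondary-only sections reveal autofluorescence and nonspecific secondary binding, but they cannot show whether tdTomato depends on Flp, or whether the primary antibody binds something else in a new organ. The five-mouse rule does not help either, because leak or cross-reactivity characteristic of a cell type would recur in all six mice. A blinded scorer would then list it as one of the most reproducible findings.

The missing comparison is tissue carrying the reporter without the driver. It should require no further breeding, since a cross that yielded Flp-negative littermates for the pilot should also yield them alongside the main cohort.

The extra organs should therefore be collected, with one accompanying change: take trachea, bladder and colon from a few Flp-negative, Ai65F-positive littermates covering both sexes, and stain, image and score them blind with the cohort. Where those controls are blank, the existing listing rule stands. Where a cell type is labeled without Flp, list it only if the double heterozygotes show clearly separable, stronger labeling, and otherwise record it as unresolved.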